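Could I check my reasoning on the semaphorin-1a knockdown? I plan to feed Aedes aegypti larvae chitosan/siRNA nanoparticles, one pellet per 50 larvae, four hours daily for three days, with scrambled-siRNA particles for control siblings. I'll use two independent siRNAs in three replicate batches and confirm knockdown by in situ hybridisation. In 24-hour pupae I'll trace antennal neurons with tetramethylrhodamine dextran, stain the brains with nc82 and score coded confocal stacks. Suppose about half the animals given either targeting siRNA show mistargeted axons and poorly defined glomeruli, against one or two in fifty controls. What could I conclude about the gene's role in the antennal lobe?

My first thought is whether eating chitosan/RNA particles could itself upset the developing lobe, perhaps through poorer nutrition or general stress. For that to explain your result, though, the scrambled group would have to show the damage too, because those siblings get the same particles on the same schedule. They have defects in only 2–4% of animals, against about 50% with either targeting siRNA. That leaves very little room for a delivery effect, and with nearly all the controls wiring normally, they make a sound baseline.

Next I'd ask whether the effect belongs to the gene. Two independent siRNAs are very unlikely to produce the same defect through different unintended targets, and the in situ hybridisation will confirm that the intended transcript falls. Coded stacks and three batches take care of scoring bias and an odd rearing. Seeing defects in only half the animals is unsurprising, since feeding gives partial and variable knockdown.

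The two readouts also fit together. The dextran shows antennal axons going to the wrong places, and nc82 shows the neuropil failing to resolve into distinct glomeruli, as you'd expect from losing a guidance molecule.

So yes, with knockdown confirmed, you could conclude that semaphorin-1a is required for correct targeting of antennal sensory axons and normal glomerular formation in the developing Aedes aegypti antennal lobe.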